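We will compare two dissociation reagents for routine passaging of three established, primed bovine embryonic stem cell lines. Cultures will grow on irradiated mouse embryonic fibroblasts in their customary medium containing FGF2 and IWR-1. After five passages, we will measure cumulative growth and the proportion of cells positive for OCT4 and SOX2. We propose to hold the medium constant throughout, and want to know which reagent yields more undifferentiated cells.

The medium will be held constant as proposed. The need for IWR-1 deserves retesting when the culture environment changes. In particular, established bovine lines moved to vitronectin with FGF2 and Activin A can retain their markers without it for four to five passages, although laboratories differ and anyone making that move should check their own line. Our cells will remain on mouse feeders in their usual medium. There, withdrawal causes loss of OCT4 and SOX2 within the span of this study, so every well will receive the inhibitor.

The work will proceed in six steps.

1. Each line will be split into paired wells, with the reagents assigned at random. This will be repeated on three separate starting dates.
2. Paired wells will share a feeder batch, feeder density, medium lot and feeding schedule, with IWR-1 at 2.5 µM.
3. At every passage, we will count viable cells, correct for feeders using feeder-only wells, and reseed equal numbers. Population doublings will be calculated as log2(cells harvested / cells seeded) and summed across passages.
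4. At passage five, sister wells will be stained for OCT4, SOX2 and DNA, alongside controls lacking primary antibody. An analyst unaware of the assignments will score the double-positive fraction at fixed thresholds, excluding feeder nuclei.
5. We will calculate the difference between reagents within each pair, for both doublings and positive fraction. We will report the mean and range for each line, treating independent runs, rather than image fields, as replicates.
6. The yield of undifferentiated cells will be estimated as cumulative fold expansion multiplied by the double-positive fraction.

We will adopt the reagent that gives a consistently higher yield without lowering the positive fraction. If neither does, we will choose the cheaper one and continue with the usual IWR-1 medium.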